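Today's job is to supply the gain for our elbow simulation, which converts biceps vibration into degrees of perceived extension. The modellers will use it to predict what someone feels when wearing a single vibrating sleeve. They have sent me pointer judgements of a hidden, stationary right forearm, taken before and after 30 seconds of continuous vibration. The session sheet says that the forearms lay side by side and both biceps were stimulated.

A gain fitted to these readings could be about a fifth too low for one sleeve. Although only the right arm was judged, vibrating its parallel neighbour takes roughly 2–3° off the illusion. I will request right-only trials and fit the gain to baseline minus vibrated angle above horizontal. If the vibrators must run together, I will have the left forearm turned outward 90° at unchanged elevation, which removes most of its influence. The fifth is too thinly supported to use as a correction, so I will compare both arrangements within participants.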